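Anyone running a binding assay would assume that label displaced by an unlabelled competitor had been on the receptor. For antibody fragments bearing a cell-penetrating peptide, however, some displacement can occur on cells thought to have no receptor. Possibly the fragment itself sticks to surfaces. Counting it all inflates receptor binding.

A honey researcher similarly assumes that antibacterial activity abolished by catalase belonged to peroxide, which that enzyme destroys. But catalase can also blunt methylglyoxal, a separate antibacterial component, for reasons still unsettled. Peroxide is then credited with some of its neighbour's work.

Each has defined a quantity by what a reagent removes, and the reagent removes more than one thing.

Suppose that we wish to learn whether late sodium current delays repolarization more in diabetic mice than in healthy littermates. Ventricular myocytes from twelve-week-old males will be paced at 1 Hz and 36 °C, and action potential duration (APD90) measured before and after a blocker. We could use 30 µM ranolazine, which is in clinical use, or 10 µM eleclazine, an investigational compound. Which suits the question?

Once again a contribution is defined by a reagent's effect, so any other affected process enters the answer. Late current stands where receptor binding and peroxide stood. There is one difference: those neighbours added to the signal, whereas outward currents shorten the action potential. Blocking them would hide late current's role, and we might discard a correct hypothesis.

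Ranolazine at this concentration prolongs APD90 in mouse myocytes although it inhibits late current. The potassium current IKr, its usual off-target, contributes too little to explain this, and the presumed additional target is unknown. We therefore cannot simply measure the side effect and subtract it.

Choose 10 µM eleclazine for its greater selectivity, verify block in voltage clamp, and include vehicle time controls. Treat the healthy littermates too, because eleclazine shortens their APD90 as well, apparently by removing basal late current. Calculate 100 × (drug − baseline)/baseline for every cell, and claim a larger role in diabetes only if the shortening exceeds that in controls.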